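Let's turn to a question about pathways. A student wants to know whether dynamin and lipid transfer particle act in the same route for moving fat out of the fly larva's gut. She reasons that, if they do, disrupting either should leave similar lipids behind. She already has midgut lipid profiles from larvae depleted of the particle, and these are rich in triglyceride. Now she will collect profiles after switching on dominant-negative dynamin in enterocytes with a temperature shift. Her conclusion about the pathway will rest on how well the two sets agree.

Her answer depends most on when she dissects. You might give the transgene a day, to be sure GAL80ts has let go. But watch those guts. At three hours they are gaining droplets. At six, big droplets occupy most of the posterior midgut. At twenty-four, the droplets are greatly diminished. Larvae depleted of the particle, meanwhile, stay loaded. Compare the two after a day and you could announce separate pathways simply because you arrived late.

What empties the cells? We don't know. Export apparently requires the particle to be endocytosed, so that goes quickly. Dynamin also supports some traffic to the plasma membrane, so perhaps the cells eventually stop taking fat in while still using it up.

So she begins with a Nile red pilot, using her own stage and food, at zero, three, six, nine, twelve and twenty-four hours after going from 18 to 29 degrees. Driver-only animals get the same treatment. She picks the first time that looks like a lipophorin knockdown, or six hours if she can't run a pilot. Do run it if you can, because these times come from looking at second instars, and the exact peak isn't known.

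Next, she grows her larvae cool until they are almost ready and puts them on warm food, one pool after another, so that all have equal induction when dissected. She measures total triglyceride in extra guts to decide how much internal standard to add. Don't guess that from a picture. Her final numbers are normalised to polar lipid.

At harvest she stains siblings and, given antibodies, checks that the particle has collected at cell boundaries while lipophorin looks as usual. Few droplets? She looks earlier first.

Finally, she compares the proportions of lipid species along with the totals. One block has lasted hours and the other far longer, so unequal totals alone would not show different pathways. Matching proportions would fit a shared route, though they would not prove it.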